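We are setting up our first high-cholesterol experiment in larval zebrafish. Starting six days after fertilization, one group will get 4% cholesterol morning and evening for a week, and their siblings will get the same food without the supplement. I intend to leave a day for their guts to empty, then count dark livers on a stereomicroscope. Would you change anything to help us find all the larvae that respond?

Extend that one day without food to two. At 24 hours you gain little over scoring fed larvae and may overlook about a quarter of responders, whereas by 48 hours almost all have darkened. After the final meal, put both groups in clean, food-free water and score them two days later under identical lighting. The plain-food siblings must still be clear, since prolonged hunger can also make livers fatty. The evidence for the exact timing is thin, so track a few individuals at 0, 24 and 48 hours, and report the interval used.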